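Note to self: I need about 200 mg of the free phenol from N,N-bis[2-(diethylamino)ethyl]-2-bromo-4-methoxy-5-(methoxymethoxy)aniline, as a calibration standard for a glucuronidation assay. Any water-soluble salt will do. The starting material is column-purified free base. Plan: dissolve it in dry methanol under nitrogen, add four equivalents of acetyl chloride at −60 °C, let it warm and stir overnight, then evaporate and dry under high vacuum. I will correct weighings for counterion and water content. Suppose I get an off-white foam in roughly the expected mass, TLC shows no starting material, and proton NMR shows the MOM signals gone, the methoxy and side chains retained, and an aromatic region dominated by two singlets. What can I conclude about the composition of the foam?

Acetyl chloride in methanol gives HCl and volatile methyl acetate. The two diethylamino groups take up two equivalents, leaving about two to cleave the acetal and partly protonate the aniline. With methanol in vast excess, I do not expect phenol acetylation, and the aryl methyl ether should survive.

The MOM carbon should leave mostly as dimethoxymethane. It could instead attack the ring between the hydroxyl and nitrogen, but that position is crowded, and substitution there would remove one aromatic proton. Two singlets of equal area argue against much of that. Quaternization is also unlikely while the side chains are protonated.

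The freed phenol then sits in acid overnight, and the acid concentrates during evaporation. Its bromine is para to the hydroxyl and ortho to nitrogen, on a carbon well placed to accept a proton. Chloride could then remove the bromine as bromine chloride, leaving the debrominated phenol and a reagent able to halogenate or oxidize other molecules. The nearby positive charges should slow this, but I cannot assume they prevent it.

Would I notice? Debrominated material would show three coupled aromatic protons, and bromine migration to the other ortho position would give two doublets. Neither can be the main product, although either could hide under the word “dominated”. A chloro analogue would give two singlets much like mine. I think that less likely, since bromine chloride preferentially brominates, but proton NMR does not directly identify the halogen.

The mass helps little, because released bromine could remain as bromide and the foam holds variable acid and solvent. TLC only shows consumption of starting material. Correcting for counterion and water would still count related phenols as analyte, and those might also be glucuronidated.

I conclude that the foam is probably mainly the desired bromophenol hydrochloride, with its purity still unestablished. Before calibrating, I would run LC-MS for the bromine isotope pattern and any debrominated or chlorinated companions, then assign the content by quantitative NMR. I am fairly confident of the main component, but not that it is clean.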